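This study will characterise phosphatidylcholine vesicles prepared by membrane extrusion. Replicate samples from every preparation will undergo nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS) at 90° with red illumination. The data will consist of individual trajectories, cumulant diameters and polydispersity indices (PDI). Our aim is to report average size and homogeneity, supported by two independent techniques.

We will derive number fractions pᵢ for diameters dᵢ from NTA by iterative maximum likelihood. Their mean, m = Σpᵢdᵢ, will be compared with the cumulant diameter, and their relative variance, Σpᵢ(dᵢ − m)²/m², with PDI. Conclusions about homogeneity will draw on both widths.

The fractions will remain number-weighted throughout. Recasting them as thin-shell scattering intensities does little for agreement between means and tends to yield a relative variance roughly 40% beneath PDI, so heterogeneous preparations could be declared uniform. Agreement will be treated as an empirical consistency check.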